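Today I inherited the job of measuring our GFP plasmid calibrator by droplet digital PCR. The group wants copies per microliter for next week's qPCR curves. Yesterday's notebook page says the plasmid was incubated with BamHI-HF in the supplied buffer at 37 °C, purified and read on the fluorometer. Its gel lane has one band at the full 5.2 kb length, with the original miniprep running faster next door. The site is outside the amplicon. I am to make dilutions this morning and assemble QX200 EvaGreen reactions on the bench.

What I need to know is the form of the DNA when it enters the droplets. Supercoiled plasmid can amplify badly, which produces rain and pulls the estimate down. That becomes a risk when someone adds intact plasmid and BamHI-HF directly to EvaGreen Supermix and trusts the setup time to do the cutting. At room temperature the enzyme may achieve very little there, and I would want to see a gel of that exact condition before believing the count.

My tube has a different history. The digest was done yesterday in the proper buffer, and the single full-length band, shifted from the miniprep, shows that it worked. The template is linear before it ever meets the supermix. How well BamHI-HF performs in that mix therefore has no bearing on this measurement, and warming the plate or comparing temperatures would gain me nothing.

I will follow the usual procedure: make the dilutions, run replicates with no-template controls, and generate droplets after bench assembly. Then I will correct the measured concentration for dilution and report it.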